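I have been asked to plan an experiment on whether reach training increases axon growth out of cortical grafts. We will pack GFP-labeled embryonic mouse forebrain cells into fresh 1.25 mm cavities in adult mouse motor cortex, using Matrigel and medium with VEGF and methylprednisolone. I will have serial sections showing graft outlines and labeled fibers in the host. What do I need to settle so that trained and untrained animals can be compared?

My fiber counts will depend partly on how much graft there is and how much of it touches the host. Erratic filling could bury a training effect, and dividing by graft area won't make up for missing contact. So the carrier comes first.

My instinct is to add plenty of Matrigel to anchor the cells. But in this preparation, Matrigel to medium at 1:2 or 1:3 often leaves gaps, while 1:4 gives steadier sizes. It also gives bigger grafts than 1:3 or 1:5. A softer matrix may let cells spread, or a thinner mix may simply dispense more evenly. Neither explanation is proven, and I can't assume that better fill means better wiring.

Not every lab gets the same result, so before training starts I'll graft several mice at 1:4 and several with our house mix, holding lot, cell density, volume and handling constant. At two weeks I'll score coded sections for area, gaps and variability.

Unless the house mix at least matches it, both trained and untrained animals will get 1:4.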